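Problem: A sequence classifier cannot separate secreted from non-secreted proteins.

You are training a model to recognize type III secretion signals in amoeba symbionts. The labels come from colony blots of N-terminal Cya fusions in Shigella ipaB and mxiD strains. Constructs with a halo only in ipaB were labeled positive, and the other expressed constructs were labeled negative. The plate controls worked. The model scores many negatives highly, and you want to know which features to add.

Likely cause: The negative class may contain real signals. Colony blots can miss secretion despite good expression and working controls. In a substrate-rich collection, they may overlook roughly a third of detectable signals, and extra features cannot repair those labels.

Remedy: Establish the labels before retraining.

1. Grow every construct labeled negative to exponential phase in broth, using both strains.
2. Immunoblot cells and supernatant for Cya, with the supernatant about 25 times more concentrated.
3. Reprobe each blot. cAMP receptor protein must remain with the cells, and IpaD must appear in the ipaB supernatant.
4. Compute (S/c)/(S/c + P) from unsaturated supernatant (S) and pellet (P) bands. Here c is the culture volume represented in the supernatant lane divided by that in the pellet lane.
5. Compare with known secreted and non-secreted fusions, since there is no validated threshold.

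Relabel a construct positive if a clear share leaves ipaB alone. Keep it negative if nothing leaves, or if very high expression yields only a trace, since counting every visible band would corrupt the positive class. Withhold constructs with failed expression, failed controls or mxiD release from training.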